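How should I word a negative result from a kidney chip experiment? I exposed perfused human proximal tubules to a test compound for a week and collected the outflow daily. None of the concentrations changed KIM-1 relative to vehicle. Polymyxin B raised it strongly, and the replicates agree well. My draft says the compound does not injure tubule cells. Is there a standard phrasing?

Your data support this: "KIM-1 release did not increase at the nominal concentrations, and injury remains undetermined."

Release depends on expression and regulated shedding, which dying cells do not always provide. A compound can leave KIM-1 unchanged at tenfold a concentration that kills cells, even when polymyxin B works perfectly. Few examples are known, and nobody knows how often it happens.

A stronger statement needs two additions. First, count dead cells in the chips at each concentration and in both controls. Run calcein AM (2 μM), ethidium homodimer-1 (4 μM) and Hoechst 33342 (50 μM) through at 5 μL/min for 20 minutes, followed by 10 minutes at 37 °C. Score three or more random fields per tubule to get one percent viability per chip: 100 × (nuclei − dead cells) / nuclei. A short plate assay can miss what a week of perfusion does.

Second, verify delivery by LC–MS/MS of parent and metabolites in inflow, outflow and lysates, since plastic can remove compound.

If the cells were exposed and viability held, report no detectable injury, ideally across several donors.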